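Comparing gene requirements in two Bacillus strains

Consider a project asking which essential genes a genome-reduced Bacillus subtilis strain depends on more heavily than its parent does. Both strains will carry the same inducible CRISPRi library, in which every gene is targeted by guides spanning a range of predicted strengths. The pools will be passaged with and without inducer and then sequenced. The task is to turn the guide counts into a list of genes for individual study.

The customary score is the area between the strains' curves of fitness against guide strength. It serves well when both curves fall gradually. In Mycobacterium tuberculosis, however, some genes show no dose response and fit poorly. They tend to be very sensitive in the reference strain and still more sensitive in the mutant, and area can miss them. Comparing the curves at zero predicted strength adds many candidates there. Whether Bacillus offers a similar gain is not established, so treat the second score as something to try, together with the check below.

Begin by expressing each guide's depletion as a log2 fold change, induced versus uninduced, at the same number of generations in both strains. Scale predicted strength s from 0 to 1, and keep genes whose guides are all strongly depleted.

Next, fit each gene in each strain. One workable Bayesian model is

f(s) = B/(1 + exp(−H(s − M))),

where B is the depletion plateau, H the steepness and M the midpoint. Do not anchor the curve at the origin. Zero strength represents a theoretical weakest targeting guide, and guides scored near zero can still repress. Allow M to be negative, or the curve cannot start near its plateau.

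From the posterior draws, calculate the area and f_reduced(0) − f_parent(0) for every gene. A negative value of the latter predicts that the slightest knockdown costs the genome-reduced strain more. Call a candidate whenever either 95% interval excludes zero. This rule matters most, because requiring area to agree would remove everything the second score contributes.

Finally, examine genes called only at zero strength, many of which could reflect unstable intercepts. Compare the strain gap in their raw weak guides with the gap for similarly depleted guides against uncalled genes. A consistently larger gap over several guides supports a gene-specific difference. Take the combined candidate list forward, marked with the score that called each gene.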